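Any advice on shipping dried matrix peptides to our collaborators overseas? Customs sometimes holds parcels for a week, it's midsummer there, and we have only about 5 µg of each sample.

Ship them fully dry at ambient temperature. Desalted, dried peptides generally tolerate a week in transit well, and moisture is a bigger threat than warmth. Dry ice would probably run out during a customs hold, so it's only worthwhile with a courier who replenishes it.

Dry them in low-binding tubes with secure caps, avoiding extra transfers. Seal the tubes in a foil bag with silica gel, and pack that in a rigid box inside an insulated carton to soften temperature peaks. Heat can cause a little oxidation and deamidation, so send all comparison groups together. If those modifications are what you're measuring, pay for the cold courier.

If you can, keep 2 µg of each at minus 80 °C, since 3 µg still allows several nanoflow injections. Include a pooled digest that you've already run, so they can check for changes.

Send on a Monday by express courier, after the recipient has confirmed import requirements. Describe the contents accurately as noninfectious purified peptides for research, with the source species, because animal or human origin can require permits.

Tell your collaborators that the tubes will look empty. They should freeze them on arrival, then warm them unopened and spin them before adding 10 to 20 µL of 2% acetonitrile with 0.1% formic acid and sonicating for five minutes.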